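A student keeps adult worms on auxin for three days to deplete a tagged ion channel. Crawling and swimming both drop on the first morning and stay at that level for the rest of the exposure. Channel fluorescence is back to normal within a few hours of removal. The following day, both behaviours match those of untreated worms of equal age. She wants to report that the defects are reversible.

**1. When can a behaviour worsen after auxin is withdrawn?**

This can happen when it responds slowly, exposure ends before it has declined, and the protein stays scarce long enough afterwards for it to fail.

**2. Does that apply to these worms?**

It does not. Both defects had levelled off days before removal, and the channel returned promptly, so neither behaviour had a decline still pending.

**3. How should she analyse the data?**

She should take removal as the impaired baseline, make the usual comparison with her controls, and report both defects as reversible.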